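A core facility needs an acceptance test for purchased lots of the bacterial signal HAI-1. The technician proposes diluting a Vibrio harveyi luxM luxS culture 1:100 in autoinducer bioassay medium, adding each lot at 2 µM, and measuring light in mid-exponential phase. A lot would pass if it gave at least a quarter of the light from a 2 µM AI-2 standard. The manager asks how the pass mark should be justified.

Derive the mark from how the light arises. Three receptors feed one relay, and each empty receptor phosphorylates it, keeping the activator LuxR low. HAI-1 partly inhibits one receptor. The AI-2 receptor stays empty, and the strain's own CAI-1 accumulates mainly around stationary phase. Good HAI-1 should therefore leave young cultures nearly dark, at about 0.1% of the standard, and the proposed test would reject it.

A little AI-2 lowers phosphorylation enough for HAI-1 to matter, which gives a usable test:

1. Prepare vehicle, 0.1 µM HAI-1, 0.2 µM AI-2, and both. Include trusted D-HAI-1 as a reference, since the L-isomer is essentially inactive.
2. Calculate R = (light − blank)/optical density in mid-exponential phase.
3. Accept a lot as active when R(both) reproducibly exceeds R(HAI-1) + R(AI-2) − R(vehicle). Expect roughly twice the AI-2 value. This boost saturates, so it does not establish potency.

Laboratories report mixed results, so validate the mark with your reference lot. Validate overnight readings separately, because accumulated CAI-1 may brighten them.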